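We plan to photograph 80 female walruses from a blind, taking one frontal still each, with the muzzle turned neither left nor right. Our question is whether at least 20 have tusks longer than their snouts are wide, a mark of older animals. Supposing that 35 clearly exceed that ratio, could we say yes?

You would be reading a length from a flat picture, and anything leaning toward or away from the lens looks shorter than it is. In walrus age surveys, unnoticed tilt pushes animals into younger classes. To mislead you, though, that shortening would have to be able to produce your answer.

Your claim is a minimum. A raised or lowered head can shorten the tusk while leaving snout width alone, so it may keep a deserving female off your list, but won't add an undeserving one. Better views could only raise the count of 35.

So yes. Measure the single stills as planned, and report that at least 20 females meet your criterion.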